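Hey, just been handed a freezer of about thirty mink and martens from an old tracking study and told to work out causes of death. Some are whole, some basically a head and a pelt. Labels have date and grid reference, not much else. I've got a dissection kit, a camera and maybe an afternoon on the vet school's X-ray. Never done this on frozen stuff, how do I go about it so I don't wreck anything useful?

X-ray them frozen, and cut last.

1. Photograph and number everything, keeping original labels and bags.
2. Take two views each, prioritising heads and chests, for shot and fractures.
3. Thaw a few at a time at 4°C for one to two days, starting with a whole one for practice.
4. Wearing gloves and a respirator, ideally in the vet school's cabinet (mink carry influenza), swab punctures for predator DNA. Check mouths, photographing any feathers and keeping them dry for identification. They may be from prey or, more tentatively, from biting an attacking raptor.
5. Skin completely, photographing the inside and measuring paired punctures. Bleeding into tissue around wounds suggests injury in life, whereas thawing causes diffuse staining.
6. Check fat, marrow and organs. Freeze liver (for rodenticides), kidney, muscle and stomach contents, and keep skulls and pelts.

Grade causes as probable, possible or undetermined. Expect many partial carcasses to stay undetermined.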